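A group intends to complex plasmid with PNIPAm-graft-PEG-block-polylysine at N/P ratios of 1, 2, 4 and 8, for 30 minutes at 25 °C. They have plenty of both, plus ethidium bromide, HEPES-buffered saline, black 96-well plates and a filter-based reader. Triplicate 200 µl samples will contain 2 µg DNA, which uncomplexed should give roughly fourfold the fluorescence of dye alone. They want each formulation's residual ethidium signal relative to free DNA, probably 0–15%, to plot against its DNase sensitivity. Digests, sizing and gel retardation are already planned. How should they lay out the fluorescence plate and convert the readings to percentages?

Each well holds DNA at 10 µg/ml, or about 30 µM phosphate. As polylysine binds, ethidium loses access to the helix, but the excluded dye stays in solution and still fluoresces. With free DNA giving only four times the signal of dye alone, a completely condensed sample would read about 25% on a simple ratio. The dye background therefore has to come off both numerator and denominator. If dye reads 100 and free DNA 400, the expected results fall between 100 and 145.

That is a narrow window. An error of three units in a well is one percentage point, which is tolerable for separating 15% from 2%, but could scramble the order of formulations near the floor. A common dye stock and a well-replicated blank keep this error small, and material is plentiful. At the higher ratios, unbound polymer also shares the well. It should have little affinity for a cationic dye, and polymer blanks will absorb any background of its own.

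The complexes then wait for thirty minutes and move into the reader. PNIPAm collapses at around 32 °C, which could change their structure and scatter light, but 25 °C is comfortably below that, and a brief endpoint reading gives 200 µl little time to warm. Nothing here calls for a separate temperature study.

Use one plate, with triplicates of the four formulations, triplicates of polymer plus dye at each matching concentration, six wells of free DNA plus dye and six of dye alone. After complexation, give every well the same ethidium addition, reaching about 2 µM in the final 200 µl, and the same ten minutes in the dark. Read at 25 °C with one gain setting that keeps free DNA on scale. Calculate residual signal as 100 times the difference between the sample and its polymer blank, divided by the difference between free DNA and dye alone. Plot the means with propagated errors, retaining any slightly negative values and treating formulations within error of each other as unresolved.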